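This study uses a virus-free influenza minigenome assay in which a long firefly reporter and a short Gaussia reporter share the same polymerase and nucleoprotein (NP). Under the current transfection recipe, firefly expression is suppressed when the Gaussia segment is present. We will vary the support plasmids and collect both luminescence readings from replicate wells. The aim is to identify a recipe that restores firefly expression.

We will raise all three polymerase plasmids and NP in proportion as our first candidate, and judge rescue by raw firefly in wells containing both reporters. Polymerase alone can reduce expression, especially of the longer reporter, while the normalised ratio improves. NP may be adequate at baseline yet inadequate once polymerase rises, although this explanation is unproven.

1. We will test baseline, extra NP, extra polymerase and both together, holding total DNA constant with empty vector.
2. Every condition will include firefly alone, Gaussia alone and the two together.
3. Each raw signal will be divided by its corresponding baseline signal to give the change in output.
4. Balance will be calculated within each condition as R = (F together / G together) / (F alone / G alone), where F is firefly and G is Gaussia. Values below one mean that competition favours Gaussia.
5. Whenever R rises, we will inspect all four readings, because a fall in firefly alone can raise it. Without an increase in raw F together, we will not report rescue.
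6. Numerical expectations will come from replicated pilots at our own doses. Fold changes in R will never be converted into fold changes in light.

Low readings with polymerase alone will not in themselves trigger a repeat transfection. Technical success will be judged from parallel baseline wells, replicate agreement and a control expressed independently of the viral polymerase. Gaussia cannot serve as that control because it competes and responds to treatment. If pilot firefly readings approach background, we will flag R as unreliable for that condition.

The expected directions rest on one cell system. They may differ with starting plasmid proportions, reporter length, untranslated regions or cell type, and competition may be weak if viral proteins are already abundant. The pilot will show whether they hold here.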